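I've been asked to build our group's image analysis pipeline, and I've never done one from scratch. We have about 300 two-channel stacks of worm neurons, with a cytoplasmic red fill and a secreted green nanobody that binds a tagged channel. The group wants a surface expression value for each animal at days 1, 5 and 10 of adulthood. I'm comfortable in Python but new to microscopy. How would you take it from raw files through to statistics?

First, tell the group that green may not measure surface expression. Continuously secreted nanobody enters with the channel and can accumulate inside, so a dimmer neuron can mean less endocytosis.

I'd use the red channel to define the neuron, measure boundary and internal green separately, and produce one value of each per animal. Build it on about 15 stacks spanning all ages, then freeze the settings and run the rest.

1. Load files with bioio or tifffile, keeping voxel sizes. Make a table of animal, age, session and acquisition settings. Laser power, gain and exposure must match for intensities to be comparable.
2. Inspect stacks in napari, blinded to age. Exclude those with movement, saturation or an incomplete neuron, and correct any channel offset.
3. Segment red in 3D with scikit-image, using a light Gaussian blur, an Otsu threshold and removal of small objects. Try ilastik if dim neurites break up. Never segment the neuron on green, which selects for bright signal.
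4. Make a shell about 0.3 µm either side of the soma boundary, using a distance transform with real voxel spacing. Central slices are best because z resolution is poor. Measure the interior separately, and treat thin neurites as whole objects, since their surface and interior can't be resolved. Detect green puncta with blob_log and exclude them from the shell, since they may be endosomes.
5. Measure unsmoothed green and subtract the median of a nearby outer ring, which accounts for free nanobody. Avoid the gut and coelomocytes, which are bright.
6. Export mean shell intensity, interior intensity, summed punctate and diffuse green, puncta counts, background and red intensity, and check a mask overlay for every animal. Don't divide by red, since its expression can change with age.
7. Plot every animal, colored by cohort. Fit log intensity against age as a category, with cohort as a blocking factor, in statsmodels. Report fold changes with confidence intervals and Tukey-adjusted comparisons. Add an animal random effect if the same worms were reimaged.

If puncta dominate, check them against an endosome marker such as RAB-7, and validate the shell value with a pHluorin tag before calling it surface expression.

Ask now for age-matched worms carrying the nanobody without the tagged channel, because autofluorescence and nonspecific uptake change with age. Also check that each age wasn't imaged in its own single session, since statistics can't separate age from session in that case.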